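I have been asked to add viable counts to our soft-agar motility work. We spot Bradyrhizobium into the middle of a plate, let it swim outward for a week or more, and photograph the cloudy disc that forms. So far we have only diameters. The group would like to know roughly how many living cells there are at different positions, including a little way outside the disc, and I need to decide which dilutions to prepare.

My first thought is to give the rim the density of barely turbid broth and let numbers decay exponentially, leaving 10⁵ CFU/ml a few millimetres out. That could be 100-fold low. Thin, hazy agar can conceal many cells, and swimmers seem to travel ahead without reaching full density.

For B. diazoefficiens in 0.35% agar at around ten days, I should expect roughly 10⁷ CFU/ml in clear agar 4 mm out, and 10⁸ between neighbouring colonies. Those guides rest on one strain, so I will run a pilot outward to the detection limit, with an uninoculated plate as my blank.

Collecting from the outside inward, I will put 100 µl of agar into 900 µl of diluent, vortex for 30 seconds, shake for 10 minutes and vortex again. Triplicate 20 µl drops will cover total dilutions of 10⁻² to 10⁻⁶, or down to 10⁻⁸ for cloudy samples. After about five days, CFU/ml equals mean colonies divided by (0.02 × total dilution), including that first tenfold step.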